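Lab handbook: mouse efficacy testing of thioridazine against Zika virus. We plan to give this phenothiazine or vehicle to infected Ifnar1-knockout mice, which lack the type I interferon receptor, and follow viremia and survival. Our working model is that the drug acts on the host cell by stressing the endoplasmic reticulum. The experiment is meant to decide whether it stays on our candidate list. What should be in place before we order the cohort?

Failure in receptor-deficient mice can come from a strain in whose cells the drug is inactive. Trifluoperazine inhibits dengue in wild-type macrophages, yet neither does so in AG129 macrophages nor improves AG129 survival. My own suspicion is that it needs interferon signaling, although in cell lines it works through endoplasmic reticulum stress. Thioridazine might share the weakness.

1. Grow bone marrow-derived macrophages from knockout and wild-type mice. Match their backgrounds so that any difference is easier to interpret.
2. Infect both, and add drug or vehicle at identical settings. Check viability and viral growth, since dying or uninfected cells cannot answer the question.
3. Measure viral RNA and infectious titer against each strain's own vehicle, because baseline growth may differ.
4. If knockout cells respond, order the cohort. A failure with adequate exposure then counts against the drug.
5. If only wild-type cells respond, survival in the knockouts cannot settle the matter. Hold the order, list efficacy as unresolved, and test thioridazine in interferon-competent primary human cells.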